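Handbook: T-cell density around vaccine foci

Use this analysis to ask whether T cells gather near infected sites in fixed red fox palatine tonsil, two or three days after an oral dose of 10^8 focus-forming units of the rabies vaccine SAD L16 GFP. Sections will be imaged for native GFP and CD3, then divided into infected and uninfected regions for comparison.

1. Add nucleoprotein (N) staining and find candidate regions by it. Some N-positive cells lack detectable GFP, seemingly more at these times (an uncounted trend), so regions without green could be infected.
2. Record GFP per cell, thresholding both signals on identically imaged uninfected tonsil. N's superiority is unproven.
3. Apply cell-type markers if N-only cells are common or increasing, because antigen-laden phagocytes could mimic infection.
4. Draw regions by GFP if N-only cells stay rare. Otherwise use N, including intact epithelial cells with inclusions and reporting phagocytes and debris separately.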